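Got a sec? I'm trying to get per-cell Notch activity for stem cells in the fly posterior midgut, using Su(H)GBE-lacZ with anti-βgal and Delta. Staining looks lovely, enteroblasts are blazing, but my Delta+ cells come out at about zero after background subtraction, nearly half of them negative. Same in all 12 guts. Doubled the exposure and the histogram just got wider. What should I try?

Try E(spl)mβ-lacZ instead. Stem cells have low baseline Notch activity that Su(H)GBE-lacZ misses, whereas mβ-lacZ labels them weakly and enteroblasts strongly. Subtract background from a cell with no reporter signal and you'll get a negative about half the time. Doubling the exposure just scales up that scatter, and your blazing enteroblasts show that the stain works.

Keep identifying stem cells by Delta, since both cell types will now be βgal+. Stain siblings without lacZ alongside and measure their Delta+ cells at identical settings for your background. Keep the negative values, since clipping them biases the mean upwards, and treat each gut as one replicate. Use small, DAPI-based masks in the central plane, because spillover from a touching enteroblast can easily pass for weak activity, and check that isolated stem cells carry signal too.

Confirm that the signal falls towards background with Notch RNAi, using Dl-Gal4 or esg-Gal4 with tub-Gal80ts for up to a week at 29°C, alongside temperature-matched controls. Treat intensities as relative, since βgal accumulates and may not track activity linearly.

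If you can't get the line, or want transient activity, try smFISH or HCR for E(spl)mβ and E(spl)mα, with Delta probes to identify the cells and the same RNAi control. Counting spots copes better with low expression than measuring diffuse fluorescence does.

If you also want to know how much signalling each stem cell drives, measure its neighbours. Your existing images should give you the fraction of Delta+ cells touching a βgal+ cell, the intensity of that partner and the ratio of enteroblasts to stem cells. Use an exposure that doesn't saturate the enteroblasts, and exclude large polyploid nuclei, since βgal lingers in young enterocytes.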